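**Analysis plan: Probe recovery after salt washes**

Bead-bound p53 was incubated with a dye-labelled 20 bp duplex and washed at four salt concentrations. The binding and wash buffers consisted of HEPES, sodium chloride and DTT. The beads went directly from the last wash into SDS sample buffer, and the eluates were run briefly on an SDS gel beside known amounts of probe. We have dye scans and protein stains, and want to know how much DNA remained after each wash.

We will measure the fast-running free-probe band in each eluate and take it as the DNA recovered from the beads.

That reading would be incomplete if the complexes had been fixed. After mild glutaraldehyde treatment, p53 can carry a short duplex through a cold SDS gel, placing some dye at the tetramer and above. Our samples met only buffer, salt and reducing agent before SDS. With no crosslinks to hold it together, the protein unfolds and releases its DNA, so the ordinary measurement applies.

We will subtract local background and convert each signal to an amount using the probe standards, staying within their linear range. We will then divide by the p53 monomer stain in the same lane to allow for differences in protein recovery. Each value will be expressed relative to the lowest-salt wash and plotted against salt concentration.

The report will describe relative DNA recovery after washing. It will make no assignment of DNA to particular oligomers, since these come apart during elution.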